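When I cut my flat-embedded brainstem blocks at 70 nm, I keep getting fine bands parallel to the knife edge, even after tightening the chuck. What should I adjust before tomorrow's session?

That sounds like chatter, and with flat-embedded tissue I'd suspect the mounting first. A thin wafer can vibrate on its glue joint however tight the chuck is. Press its edge under the stereoscope, and if it flexes or lifts, remount it on a flat blank with a thin layer of resin and cure overnight at 60 °C. If the resin dents easily, the extra curing may help that too.

Tomorrow, trim a squat pyramid with a face about 0.5 mm wide and leave only 2 to 3 mm projecting from the chuck. Tighten the knife, stage and specimen arc. Start at the knife's specified clearance angle, usually 6°, and 1 mm/s. If bands persist, try 0.6 mm/s, then a degree less clearance, cutting five or six sections after each change.

The quickest way to separate the causes is to cut a block that has behaved before. If it cuts cleanly, the fault is in your specimen. If it also bands, try another knife, then check that the table floats freely and nothing nearby is vibrating.

Should the sections also come off much shorter than the block face, you may be seeing compression wrinkles, which a fresh stretch of edge or a 35° diamond will reduce. If you just need usable grids, going to 80 or 90 nm often gets you through.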